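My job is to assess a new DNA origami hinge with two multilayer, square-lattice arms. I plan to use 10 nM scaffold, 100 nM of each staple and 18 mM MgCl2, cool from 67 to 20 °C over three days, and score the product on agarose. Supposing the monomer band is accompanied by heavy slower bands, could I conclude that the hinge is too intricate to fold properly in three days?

Most people would ask about a staple shortage, but a tenfold excess covers that. What bothers me is judging from a single, extreme setting. If output passes through a maximum, too much treatment can look just like too little. In labelling the ketones of natural organic matter, a reagent overdose gives weak signals resembling an underdose, and nobody knows why.

My possible overdose is time. The slow bands could be properly folded hinges that later joined up, probably while sitting warm. If I read them as unfinished folding, I would lengthen the ramp and risk making more.

So I couldn't conclude that. Intricate origami can fold in 1–4 hours in a tight temperature interval, and prolonging the anneal seems largely to add multimers. Similar square-lattice designs fold around 65–58 °C, but I'll measure mine by light scattering, watching each degree for half an hour on the way down. Then I'll give it 15 minutes at 67 °C, hold the strongly rising steps for 10–60 minutes each according to their plateaus, and go straight to 4 °C. I'll judge the design from that gel and from images of its extracted monomers.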